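Does a missing response mean that there was nothing to detect?

In fission yeast, a DNA-cutting enzyme is often judged by how many cells it kills. Near a dispensable chromosome tip, however, cells can lose the broken end, acquire a new one by recombination and carry on growing. An efficient enzyme looks inactive.

Heparin analysts use digestion by a glycuronidase to show that a fragment's end sugar lacks a particular sulfate. Many four-sugar fragments lack it and still resist, some probably because the enzyme prefers a sulfated neighbouring sugar. In both fields, a true positive must meet an unrelated condition before it registers.

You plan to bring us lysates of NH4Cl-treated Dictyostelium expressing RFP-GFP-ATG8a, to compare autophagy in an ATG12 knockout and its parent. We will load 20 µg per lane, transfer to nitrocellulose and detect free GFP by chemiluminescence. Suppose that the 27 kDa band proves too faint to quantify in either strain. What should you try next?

Before loading more protein, consider what it takes to make that band. An assay tied to one end product misses any activity that ends in another. Reporter cleavage corresponds to the DNA cut or the unsulfated sugar, while release of GFP from RFP corresponds to the death or digestion that needn't follow. Empty lanes could lead you to underestimate autophagy and overlook the knockout's defect.

The yeast and heparin problems call for a different site or test, but your answer may be on the same membrane. In NH4Cl-treated Dictyostelium, the autophagy-dependent product can be joined RFP-GFP, about 54 kDa, with no detectable free GFP.

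Image everything from 20 to 100 kDa. Because constructs may differ, confirm that the 54 kDa band also binds anti-RFP and weakens in the knockout. Then, using background-subtracted anti-GFP signals, divide that band by the sum of itself and the 70 kDa full-length reporter, and compare identically treated strains.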